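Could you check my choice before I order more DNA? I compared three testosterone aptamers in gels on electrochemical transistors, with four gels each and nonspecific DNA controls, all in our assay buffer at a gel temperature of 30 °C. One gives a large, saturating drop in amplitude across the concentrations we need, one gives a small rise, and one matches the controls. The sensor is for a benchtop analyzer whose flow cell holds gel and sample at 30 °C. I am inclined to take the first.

Take the first aptamer and calibrate it as usual. A ranking at one temperature can mislead when the sensor will run at another, because temperature can alter refolding enough to silence or reverse the signal while binding continues. Your analyzer holds the gel at the very temperature you screened, so your ranking and polarity apply directly. Subtract the stable blank to get the signed response R, then fit R = Rmax·c/(KD + c) against free testosterone concentration c. The flat candidate might still bind, but it offers no useful signal in this instrument.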